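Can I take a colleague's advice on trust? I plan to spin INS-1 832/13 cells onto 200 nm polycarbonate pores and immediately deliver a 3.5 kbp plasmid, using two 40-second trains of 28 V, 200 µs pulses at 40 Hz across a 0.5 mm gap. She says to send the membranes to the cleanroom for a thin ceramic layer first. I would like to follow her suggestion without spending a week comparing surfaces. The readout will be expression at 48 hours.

Yes, provided the layer is alumina, you can skip the surface comparison. Your cells, plasmid size and pulses are the ones for which the benefit is established. Pulsed just after a spin, these cells take up hardly any plasmid on bare polycarbonate, and neither polyvinylpyrrolidone (PVP) nor fibronectin helps much. On alumina they take up far more. The reason is still unsettled, but your choice doesn't depend on it. Ask the cleanroom for about 12 nm of alumina on PVP-coated membranes, by atomic layer deposition at 90 °C, and run your experiment.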